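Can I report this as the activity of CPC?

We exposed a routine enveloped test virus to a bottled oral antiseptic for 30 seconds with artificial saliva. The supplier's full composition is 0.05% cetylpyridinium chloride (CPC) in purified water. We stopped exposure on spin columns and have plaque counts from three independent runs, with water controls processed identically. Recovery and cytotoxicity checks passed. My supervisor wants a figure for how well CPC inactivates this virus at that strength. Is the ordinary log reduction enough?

Best answer: Yes, calculate it as usual and report it for CPC.

A bottled product can understate its active ingredient when something else in the bottle suppresses it. Benzoate preservative, for instance, weakens CPC, and with such a rinse you would need to test CPC alone and add the other ingredients back. Your bottle contains only CPC and water, so you have already tested the active alone.

For each run, convert the plaque counts to titers and calculate log10(control titer / treated titer). Report the mean and spread of the three log reductions. If a treated sample gave no plaques, use the detection limit as its titer and list that reduction separately as an "at least" value. Your recovery and cytotoxicity checks already address whether column losses or damage to the cells distorted the counts.

Alongside the figure, state the virus strain, temperature, saliva load, 30-second contact time and final CPC concentration after mixing. That gives your supervisor a sound measure of CPC activity under those conditions, with no further treatments needed.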